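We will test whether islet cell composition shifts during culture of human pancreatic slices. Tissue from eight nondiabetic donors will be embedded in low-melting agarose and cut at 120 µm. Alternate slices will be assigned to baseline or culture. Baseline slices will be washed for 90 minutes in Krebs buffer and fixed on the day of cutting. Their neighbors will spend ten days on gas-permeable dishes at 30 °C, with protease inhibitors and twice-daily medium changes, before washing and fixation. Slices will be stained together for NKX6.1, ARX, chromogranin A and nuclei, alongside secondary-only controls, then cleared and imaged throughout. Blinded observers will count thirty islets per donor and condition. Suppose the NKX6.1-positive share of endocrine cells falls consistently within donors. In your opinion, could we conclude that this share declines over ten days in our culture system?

My first thought is that baseline slices have their own history, having just been warmed in agarose, cut and washed in Krebs buffer. Could that make their NKX6.1-positive share artificially high? Acute stress would more plausibly weaken NKX6.1 staining, which would hide a later decline. Cells damaged at the cut faces may be counted at baseline and disappear afterward, but they would have to be disproportionately NKX6.1-positive to lower the share, and their loss would still be a change during culture.

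Next I consider the protease inhibitors, the 30 °C incubation, the oxygen supply through the dish and the repeated medium changes. Any of these might alter beta cell survival or NKX6.1 expression. However, they are all parts of the culture system named in the conclusion, so they would be explanations for the decline without invalidating it.

Could the measurement itself create a fall? Cultured slices may compact, changing antibody penetration, and clearing can dim fluorescence. Joint staining and imaging through the full thickness limit that risk, and a penetration problem should show as a depth gradient, probably affecting nuclear ARX too. Secondary-only controls address autofluorescence, including beta cell lipofuscin. Degranulation could weaken chromogranin A, but cells usually retain detectable staining, and the two nuclear markers help identify faint ones. Alternating slices within donors handles regional differences in islet composition.

The remaining issue is what the marker means. A living beta cell can lose NKX6.1, so a smaller positive share would not establish beta cell death or conversion into alpha cells. It could also reflect a gain in other endocrine cells. The proposed statement claims none of these mechanisms, and stays with the proportion that was actually counted.

Yes, I would conclude that the NKX6.1-positive share of endocrine cells declines between baseline and day ten in this culture system. I am fairly confident that the risk of a consistent handling artifact producing that result is small, and I would go ahead as planned.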